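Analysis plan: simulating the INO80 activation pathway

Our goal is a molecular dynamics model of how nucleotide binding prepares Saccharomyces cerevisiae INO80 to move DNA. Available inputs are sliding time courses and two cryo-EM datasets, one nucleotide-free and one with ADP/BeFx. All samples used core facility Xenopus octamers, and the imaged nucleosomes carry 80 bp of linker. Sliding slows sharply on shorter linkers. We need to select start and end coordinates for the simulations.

The conventional choice would be to use the two existing structures as endpoints, but both may represent the starting state. Frog histones mask this enzyme's nucleotide-driven rearrangement and cost it around 45-fold in speed. Linker sensing survives that loss, so it offers no assurance.

1. We will first remake the substrate with yeast H2A, H2B and H3. All three are needed, since replacing only the dimer or only H3 leaves about a sevenfold deficit. Xenopus H4 will be retained because it matters little.

2. We will compare substrates on identical DNA at 10°C, using 40 nM enzyme and 10 nM nucleosomes. Rates k will come from y = p + (y0 − p)exp(−kt), where y0 and p are the initial and final fractions remodeled.

3. We will image the new substrate with and without analog, classify the pooled particles and trace each to its condition. Good particles lacking Arp8 module density will be kept.

4. Endpoints will be chosen by nucleotide occupancy, ATPase lobe closure and DNA unwrapping.

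Weak density only suggests module mobility, so the model will treat its role in faster sliding as a hypothesis.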